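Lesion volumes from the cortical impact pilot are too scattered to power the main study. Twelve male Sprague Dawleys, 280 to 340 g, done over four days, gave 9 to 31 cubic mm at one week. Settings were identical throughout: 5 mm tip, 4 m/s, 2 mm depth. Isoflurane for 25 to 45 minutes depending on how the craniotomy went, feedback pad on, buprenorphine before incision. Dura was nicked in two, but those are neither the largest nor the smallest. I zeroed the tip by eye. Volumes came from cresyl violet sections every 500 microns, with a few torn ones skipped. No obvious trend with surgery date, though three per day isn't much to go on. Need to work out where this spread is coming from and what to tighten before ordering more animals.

My best bet is zeroing by eye, since a 0.3 mm error is 15% of a 2 mm impact. I'll zero with the tip extended, using an electrical contact sensor or the microscope, perpendicular to the dura, and check the frame for play.

Histology comes next and can be tested now. Skipped sections undercount volume unless interpolated, and the torn ones probably run through the cavity. I'll remeasure all twelve blind, twice, as contralateral minus ipsilateral tissue area, filling gaps from neighboring sections. If the spread shrinks or the repeats disagree, measurement is contributing. If it holds, I'll look to the surgery.

Third is the craniotomy, where drill heat, drifting position or the tip clipping bone could all matter. I'll plot volume against lesion position and anesthesia time, although long anesthesia may just mark a difficult opening. Then I'll standardize on a 6 mm opening at fixed coordinates with saline cooling, impact at a fixed time after induction, constant dwell time and logged rectal temperature. Rats can cool once off the pad after isoflurane, which might add scatter by protecting some more than others, so I'll keep cages half over a 37°C mat for about six hours and check temperature about 45 minutes after waking. The dural nicks don't explain the spread, and weight is probably minor.

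Before the main order, I'll verify impact velocity and run six to eight rats this way, aiming for a coefficient of variation near 20%. That would need about 12 per group to detect a 25% reduction at 80% power. If it stays near 35%, I need over 30 per group or a larger target effect.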